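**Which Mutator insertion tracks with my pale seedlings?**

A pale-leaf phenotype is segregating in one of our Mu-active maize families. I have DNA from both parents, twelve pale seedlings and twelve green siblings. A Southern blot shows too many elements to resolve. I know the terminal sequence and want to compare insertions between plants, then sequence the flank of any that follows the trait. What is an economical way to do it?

**Best answer:** Use two PCR rounds with a shared primer tail, and keep the cycles in which a degenerate primer can bind to a minimum.

1. Make an outward Mu primer with 26–32 matching bases, melting near 65°C or higher, and add a 5' tail of about 19 bases.
2. Make at least four walkers, each comprising that tail, ten degenerate bases and a 3' six-base palindrome, preferably GC-rich. Test them separately.
3. Mix 30–40 ng DNA, 0.2 µM Mu primer and 0.3–0.5 µM walker. Use Taq, since proofreading could erode the palindrome. Include tubes with each primer alone.
4. Run about 20 cycles annealing and extending at 72°C, followed by **one to three annealing at 55–65°C, and never more than five**.
5. Dilute every tube 20- to 30-fold into a reaction with 0.4 µM tail primer. Run 23–29 two-step cycles, annealing and extending at 70–72°C.

If only the primer pair produces discrete bands, expect them to be Mu junctions. Faint control smears are normal.

Counting walker sites in maize would persuade you that you need adapters or nested primers, but sites are not priming events. Each walker variant is present at only about 0.5 pM. The likely explanation for the specificity is that an enriched flank needs one inefficient walker event, while background needs two. Extra permissive cycles wear away that advantage, so cut them first if the walker alone gives bands or heavy smears. Bands from the Mu primer alone suggest inverted neighboring copies or mispriming. If known insertions vanish, lower the linear-phase annealing temperature. Nest only if background persists.

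Clone any band that follows the phenotype, since its identical ends prevent direct sequencing with the tail. Look for Mu sequence continuing past the primer into the flank, and for the band in a parent. The supporting evidence is narrow and recovery may be incomplete, so a missing candidate does not exclude a Mu insertion.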